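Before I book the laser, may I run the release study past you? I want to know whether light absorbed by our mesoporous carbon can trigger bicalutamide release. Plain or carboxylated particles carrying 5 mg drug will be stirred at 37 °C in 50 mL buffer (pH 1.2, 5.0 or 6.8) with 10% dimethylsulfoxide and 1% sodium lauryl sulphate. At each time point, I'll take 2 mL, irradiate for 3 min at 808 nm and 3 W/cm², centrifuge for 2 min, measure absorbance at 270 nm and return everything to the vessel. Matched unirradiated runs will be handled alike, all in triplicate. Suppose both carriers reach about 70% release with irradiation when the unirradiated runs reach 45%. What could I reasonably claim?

I first wonder whether the laser could warm the liquid without help from the carbon. Over an illuminated square centimetre, three minutes delivers 540 J. Water absorbs roughly 2% per centimetre at 808 nm, which would warm 2 mL by only a degree or two. Bicalutamide, dimethylsulfoxide and the surfactant absorb negligibly there. A black carbon suspension can capture a large share of the beam and warm by tens of degrees. Direct heating is therefore far too small to be a likely explanation for a rise from 45% to 70%.

Next I consider what the reading represents. You measure the very aliquot you have just irradiated, which is only 4% of the vessel. Even stripping it completely would add only about two percentage points to overall release per cycle. So the 70% describes freshly irradiated suspension, and the bulk may remain much nearer the control. That limits how you label the curve, but the aliquot is still a fair sample of the particles, and its comparison with an identically handled dark aliquot does test whether light releases drug.

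You could reasonably claim that 808 nm irradiation enhances bicalutamide release from both carriers in this medium, most plausibly through photothermal heating by the carbon. Report about 70% in irradiated aliquots against 45% without light, with no demonstrated advantage for either carrier. I would book the laser, record the aliquot temperature, and take a reading before irradiation if you also want cumulative release in the vessel.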